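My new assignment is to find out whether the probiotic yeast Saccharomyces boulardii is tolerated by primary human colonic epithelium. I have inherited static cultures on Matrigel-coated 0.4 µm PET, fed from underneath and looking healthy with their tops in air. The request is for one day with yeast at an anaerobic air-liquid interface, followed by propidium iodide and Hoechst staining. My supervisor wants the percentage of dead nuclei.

A quick percentage could declare a ruined sheet healthy, because detached cells never get counted. If I did notice holes, I might wrongly blame the yeast, although anaerobic air-liquid culture alone damages monolayers on this membrane.

The main fix is therefore underneath the cells. I need both 8 µm PET and a dried collagen covering, since the wider pores alone leave gaps.

To bind the collagen, I'll use plasma for 5 minutes, 5% aminopropyltriethoxysilane for an hour, and, after washing, 1% glutaraldehyde for half an hour. Onto the air-dried membrane goes 200 µL of neutralized collagen I (1 mg/mL) in a 12 mm mold. Half an hour at 37 °C sets it, and 5 hours or more at 40 °C dries it. I'll rinse it, attach it to an oxygen-impermeable insert, disinfect and rinse it, and add 1% Matrigel before seeding.

The sparse evidence concerns bacteria, so yeast needs its own pilot. I'll run both supports anaerobically, with and without yeast, and report total covered area beside the dead fraction.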